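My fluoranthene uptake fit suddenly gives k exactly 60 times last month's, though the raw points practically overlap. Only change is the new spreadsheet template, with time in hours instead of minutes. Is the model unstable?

No, the model is fine, and a factor of exactly 60 is just the change of units. The rate constant has units of inverse time, so 0.01 per minute and 0.6 per hour describe the same curve. Divide the new k by 60 to compare it with last month's, and do the same to its standard error or confidence limits.

The fitted plateau should be unchanged, and the half-time should agree once both are in the same units. There's no need to rerun anything. Just put the unit in the template's k heading, and check that any formulas that use k also expect hours.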